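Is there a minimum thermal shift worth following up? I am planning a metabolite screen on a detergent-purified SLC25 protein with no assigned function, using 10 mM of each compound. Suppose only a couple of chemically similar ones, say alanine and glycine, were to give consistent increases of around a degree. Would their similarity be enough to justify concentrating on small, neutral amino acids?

Neither size nor similarity would settle it. Those two amino acids, at 10 to 50 mM, stabilize members of this family whose substrates are quite different, so they can appear together without revealing any preference. A cutoff is unhelpful too, since real substrates sometimes give under two degrees.

Change the protein as well as the compound. Take several SLC25 carriers with established, unrelated substrates and put them in the same buffer, detergent and lipid as your target. Run both amino acids and any other hits on all of them at 10 and 50 mM, in triplicate. For each protein, subtract its melting temperature without compound from its melting temperature with compound. Then compare those differences at each concentration.

If a general stabilizing effect is all that lies behind your hits, you would expect the other carriers to rise by roughly as much. In that event, with no other hits left, report no convincing candidate and widen the library. Move to transport assays with whichever compound shifts your protein alone or distinctly more, even if it is glycine.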